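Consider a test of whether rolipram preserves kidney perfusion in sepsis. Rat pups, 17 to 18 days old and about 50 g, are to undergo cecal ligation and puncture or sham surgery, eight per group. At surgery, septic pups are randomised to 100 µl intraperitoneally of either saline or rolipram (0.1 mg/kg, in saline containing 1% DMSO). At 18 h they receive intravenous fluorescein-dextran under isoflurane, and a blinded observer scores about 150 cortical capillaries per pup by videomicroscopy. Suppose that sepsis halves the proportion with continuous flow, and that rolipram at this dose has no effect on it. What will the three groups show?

Fluorescein-dextran lights up the plasma, so red cells appear as moving shadows and each capillary can be scored as having continuous, intermittent or no flow. Only the rolipram group receives DMSO, so could the solvent shift those scores? Each pup gets 1 µl, roughly 20 mg/kg, whereas its antioxidant and vascular effects generally require hundreds of milligrams to grams per kilogram. So small a dose, given 18 hours earlier, is very unlikely to register.

Sham pups will therefore show continuous flow in most capillaries, and both septic groups will show about half that proportion, with more intermittent and stopped vessels. If shams score 80%, for example, saline and rolipram pups will both average near 40%.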